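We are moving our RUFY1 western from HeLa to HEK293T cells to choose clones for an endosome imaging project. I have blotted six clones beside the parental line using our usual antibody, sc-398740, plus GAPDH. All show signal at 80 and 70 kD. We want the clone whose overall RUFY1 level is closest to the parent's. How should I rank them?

Hold off on adding those signals together. In HeLa, this antibody recognizes long RUFY1 at 80 kD, but its 70 kD band persists after knockdown and is considered non-specific. A similar constant signal in your clones would make them look more alike than they are. The evidence comes only from HeLa, so your cells need their own test.

Run parental lysate next to a knockout or an efficient knockdown of every RUFY1 isoform, and reject any band that remains unchanged. Meanwhile, make a provisional ranking from the upper band alone. Subtract local background, avoiding the lower band, and calculate (clone S₈₀ / clone GAPDH) ÷ (parent S₈₀ / parent GAPDH), where S₈₀ is the corrected 80 kD signal. Values nearest one are your best matches for long-isoform RUFY1, and you should label them that way.

The label matters here because HEK293T cells make the two isoforms about equally, so this ranking misses roughly half the protein. For your final choice, use an antibody whose two bands both disappear on depletion. You can then sum that antibody's bands.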